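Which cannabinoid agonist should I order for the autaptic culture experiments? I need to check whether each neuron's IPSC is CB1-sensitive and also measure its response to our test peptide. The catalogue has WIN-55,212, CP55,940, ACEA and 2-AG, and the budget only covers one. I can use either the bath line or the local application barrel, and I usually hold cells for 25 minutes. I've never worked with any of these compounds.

I'd order 2-AG and give it through the local barrel. In autaptic cultures its effect usually reverses within a few minutes, so you can test both compounds in 25 minutes and use recovery to distinguish inhibition from rundown. The synthetic agonists tend to wash out slowly and linger in tubing.

Evoke an IPSC every 20 seconds or so. Allow four minutes of baseline, three of peptide and six of washout, then apply 5 µM 2-AG for two minutes and wash for the remainder. Keep the bath flowing and match the solvent in your control solution, at 0.1% or less.

The drawback is that 2-AG oxidises and isomerises. Store single-use aliquots at minus 80 °C, dilute just before use, replace the working solution every hour or so, and use glass reservoirs with short PTFE tubing. If it arrives in acetonitrile, evaporate that under nitrogen and redissolve in ethanol or DMSO. Many inhibitory neurons lack CB1, but trust a negative only if the same batch has worked on other cells. If you can borrow some AM251, confirm block at 1 µM on a few spare coverslips.

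WIN 55,212-2 is the better buy if you lack a suitable freezer or need stable stocks for many months. Apply it last at 1 µM, then change the coverslip and rinse the line with ethanol and water.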